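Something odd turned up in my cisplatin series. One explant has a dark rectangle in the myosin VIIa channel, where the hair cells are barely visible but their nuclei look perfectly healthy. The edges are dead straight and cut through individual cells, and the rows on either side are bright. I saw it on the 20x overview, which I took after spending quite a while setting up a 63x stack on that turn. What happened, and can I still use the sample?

You almost certainly photobleached that patch while setting up the 63x stack. The laser scans a rectangle, so bleaching leaves straight edges that cut through cells, which cisplatin damage doesn't do. The nuclei look normal because their stain was excited less or resisted bleaching better. To confirm it, compare the rectangle with the size and stage position of your 63x field.

The sample is still usable for counting. Reimage the patch with higher gain, and count cells by their residual signal and nuclear position, or by phalloidin if you included it. If they're too faint to identify confidently, use an adjacent stretch at a comparable position along the cochlea and record the substitution. Just don't score the patch as hair cell loss, and leave it out of any intensity measurements, including those from the 63x stack.

If you need that exact region, float off the coverslip in PBS and restain with fresh secondary antibody, repeating the primary if necessary. This may recover enough signal for counting, although the intensity won't be comparable.

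Next time, take the overview first and set up on a stretch you won't analyze, using low laser power and fast 512 by 512 scans. Stop the live scan whenever you pause, and use an antifade mountant if you aren't already.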